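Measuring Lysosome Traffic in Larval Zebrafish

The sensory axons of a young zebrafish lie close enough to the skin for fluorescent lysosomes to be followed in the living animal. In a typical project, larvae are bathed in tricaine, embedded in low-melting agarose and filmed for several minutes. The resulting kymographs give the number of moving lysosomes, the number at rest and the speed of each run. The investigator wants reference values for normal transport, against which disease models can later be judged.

Transport recorded under a drug includes whatever that drug does to transport. In C. elegans touch neurons, 3 mM levamisole makes about twice the usual share of mitochondria move, although their anterograde speed falls. That evidence is limited and cannot predict how tricaine affects fish lysosomes, so simply averaging the movies leaves the reference values untested.

Where animal welfare approval permits, prepare three age-matched groups: mechanical restraint alone, the usual tricaine mount, and identical mechanical restraint with tricaine. Keep the axon segment, recording time and movement threshold constant. Confirm that body tremor stays below the threshold and that dim lysosomes are equally detectable.

Calculate moving divided by total lysosomes for each larva, and compare groups by analysis of variance with corrected pairwise tests, choosing numbers from pilot variance. If the combined group follows the usual tricaine mount, the drug accounts for any gap. If it follows restraint alone, suspect the mounting. Examine speed and flux separately, by direction, since measures can shift opposite ways.

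Prefer drug-free baselines. Where anesthesia is required, standardize dose and exposure and label the values accordingly.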